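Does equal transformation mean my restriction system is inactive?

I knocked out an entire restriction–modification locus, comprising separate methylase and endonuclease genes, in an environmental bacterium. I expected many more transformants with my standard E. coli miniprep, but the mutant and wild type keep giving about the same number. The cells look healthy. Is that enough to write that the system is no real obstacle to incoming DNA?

Best answer: Not yet. You may have traded one strong obstacle for another, because methylase loss can unsilence a nuclease that cuts methylated DNA, such as your miniprep. Its prevalence is unknown, so test for it. Transform your knockout with plasmid isolated from itself, the wild type and E. coli, then repeat with the methylase restored. Suspect a second barrier if its own plasmid wins and restoration helps only the other preparations. To measure restriction itself, disable just the endonuclease and divide that mutant's efficiency by the wild type's, using unprotected plasmid.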